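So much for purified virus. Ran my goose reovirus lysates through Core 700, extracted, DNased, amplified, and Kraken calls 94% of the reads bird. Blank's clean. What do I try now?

I'd add host rRNA depletion before reverse transcription, because those bird reads are most likely ribosomal RNA. Core 700 traps small contaminants, but ribosomes and chromatin flow through with the virions, DNase leaves the rRNA untouched, and amplification copies it too. A few percent viral is normal for field isolates prepared this way.

First, map your existing reads to goose or chicken rRNA, the host genome and a waterfowl reovirus. Mostly rRNA confirms the diagnosis, whereas reads scattered across introns and intergenic regions mean DNA survived. Assemble the nonhost reads and search with DIAMOND too, since Kraken can miss divergent reoviruses. If even 1% of a few million reads are viral, you may already have most of the 23 kb genome.

If you need another prep, try this on two samples:

1. Use leftover RNA, or extract fresh resin flow-through.
2. Hybridize DNA probes covering host 18S, 28S and mitochondrial RNAs, then digest with RNase H. If you used goose or duck cells, check that chicken probes match.
3. Treat with DNase I to remove the probes and clean up with beads. If your reads were mainly genomic, use fresh enzyme and two rounds.
4. Denature at 95°C for five minutes with the primer and snap-cool before reverse transcription. Undenatured dsRNA copies poorly, so if you omitted this last time, it could be the main cause.
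5. Amplify with as few cycles as will give you a library.

Before paying for sequencing, compare reovirus and host 18S by RT-qPCR before and after depletion. You want the 18S Ct to rise by several cycles while the viral Ct barely moves. Libraries from chicken cells often end up mostly viral, but yields vary, so budget for 10% until you've piloted yours.

Without probes, enrich for dsRNA. Use plentiful leftover RNA, or extract fresh lysate with TRIzol LS, including the cell debris and skipping the resin, since much of the virus stays cell-associated. Add LiCl to 2 M, leave overnight at 4°C and spin at 16,000 x g for 30 minutes in the cold. Precipitate the dsRNA from the supernatant with ethanol and glycogen, then continue from step 3. Segment bands on a gel are a very good sign.

If the viral Ct is around 30 or later to begin with, harvest a better-infected culture or use segment-specific RT-PCR.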